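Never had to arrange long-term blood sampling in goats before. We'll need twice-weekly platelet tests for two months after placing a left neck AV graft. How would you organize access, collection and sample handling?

I'd use direct venipuncture of the cephalic or saphenous veins. About 17 draws is manageable in goats trained with food, and avoids a catheter that activates platelets. Rotate sites, compress for two to three minutes and never sample the graft.

Keep the right jugular as a fallback. The grafted vein can narrow within weeks, and obstruction of both could cause brain edema. That risk is uncertain and may vary between settings, so scan both weekly and call the vet promptly if both are compromised.

- Clip the site, apply minimal occlusion and use a 20 or 21 gauge needle. Discard the first 1 to 2 mL.
- Fill 3.2% citrate tubes to the line for function tests, then EDTA for counts, and invert gently. Usually 10 to 15 mL is enough. Check packed cell volume weekly.
- Keep samples at room temperature, rest them 15 to 30 minutes and finish function testing within four hours.
- For platelet-rich plasma, start at 150 to 200 g for 10 minutes, brake off, and optimize beforehand.
- Collect two or three preoperative baselines from the same limb veins, confirming that they flow freely, and keep timing consistent relative to dosing.

Validate automated counts against a manual method, because tiny goat red cells can be counted as platelets. ADP and collagen are the sensible starting agonists.

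For days needing several draws, place a temporary cephalic catheter. Reserve ports for goats that won't tolerate needles, accepting the thrombosis risk and avoiding the right jugular.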